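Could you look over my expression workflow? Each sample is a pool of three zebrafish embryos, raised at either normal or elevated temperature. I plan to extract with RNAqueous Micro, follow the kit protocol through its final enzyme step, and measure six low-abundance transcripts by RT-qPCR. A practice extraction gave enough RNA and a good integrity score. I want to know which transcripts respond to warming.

A hasty result could count genomic DNA as expression, because this kit's DNase can leave residue that even a second digest misses. Switch to RNeasy Plus Micro, whose gDNA Eliminator column alone removes nearly all DNA at low input. The supporting evidence is narrow, so verify it. Run qPCR on 2 ng of RNA without reverse transcription, with no-template controls, targeting an ordinary gene amplifiable from DNA and a multicopy repeat, which catches what the gene misses. A weak repeat signal alone means traces. If both amplify, add heat-labile double-strand-specific DNase and retest.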